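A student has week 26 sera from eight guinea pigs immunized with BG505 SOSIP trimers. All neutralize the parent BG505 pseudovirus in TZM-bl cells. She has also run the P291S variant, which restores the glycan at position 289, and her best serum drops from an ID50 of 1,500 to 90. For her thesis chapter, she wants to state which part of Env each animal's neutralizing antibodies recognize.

**1. Does the drop show that this serum targets the 241/289 glycan hole?**

No. P291S also blocks antibodies to the neighboring C3/V4 epitope, through either the added glycan or the lost proline. Even complete escape would fit both sites. The evidence for this is narrow and its frequency unknown, so she must check her own sera.

**2. What should she measure next?**

She should run the parent beside separate S241N, P291S and T465N knock-ins, single deletions of glycans 339, 363 and 392, and changes at 357–360 and 396. With little serum, she should keep all three knock-ins, 339 and 357–360. Known hole antibodies should still neutralize most C3/V4 mutants, and a broadly neutralizing antibody will expose global sensitivity changes.

Relative activity is 100 × mutant ID50 / parent ID50, which gives 6% here. She should flag values below 50%, or use a lower cutoff if replicates vary nearly twofold.

**3. How does she reach an assignment?**

She reads all the losses together.

- S241N loss with C3/V4 mutants largely spared supports the hole, although fusion-peptide antibodies can also be blocked.
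- Loss at 357–360 or 396 alone means only "C3-region," since C3/V4 and C3/465 antibodies both suffer.
- C3-region loss with 339/392 dependence and S241N tolerance supports guinea pig-type C3/V4. Independence from these glycans does not exclude the region.
- C3-region and T465N losses with both other knock-ins largely tolerated support C3/465. T465N also affects some V1 and interface antibodies, and is unproven for separating the C3 sites.
- Losses on both S241N and C3/V4 mutants may reflect multiple responses, scored separately.
- P291S loss alone is "P291S-sensitive, epitope unresolved."

She confirms glycan dependence by mutating the asparagine and the serine or threonine separately, expecting escape from both, and tests whether the candidate residues sensitize a related resistant strain. For any monoclonals, she compares negative-stain footprints with references, treating two-way Fab competition only as support.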